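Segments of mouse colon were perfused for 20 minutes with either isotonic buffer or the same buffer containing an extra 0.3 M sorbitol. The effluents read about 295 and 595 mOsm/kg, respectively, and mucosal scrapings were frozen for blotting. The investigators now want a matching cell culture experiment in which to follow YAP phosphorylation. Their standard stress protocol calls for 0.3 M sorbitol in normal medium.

Cells experience the difference between two fluids. Since sorbitol does not dissociate, added mM ≈ treated minus control mOsm/kg.

A difference near 100, as during colitis repair, would make standard doses misleading: 0.1 M for 20 minutes lowers YAP phosphorylation through OXSR1, apparently independently of NLK, and induces targets, while 0.2 M or more raises phosphorylation.

Here, 595 − 295 = 300, giving 0.3 M. The standard protocol therefore fits, so use it and expect increased phosphorylation. Findings vary among laboratories, so verify the direction against untreated wells.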